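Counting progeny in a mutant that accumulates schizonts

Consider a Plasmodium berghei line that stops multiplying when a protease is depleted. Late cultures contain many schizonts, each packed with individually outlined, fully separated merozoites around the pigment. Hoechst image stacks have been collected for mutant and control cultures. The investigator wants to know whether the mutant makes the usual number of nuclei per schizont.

Count the Hoechst spots and report them as nuclei. Such counts can mislead when schizonts arrest before segmentation, because several chromosome sets may then lie within one undivided nucleus. These parasites have already formed separate merozoites, so the final division is complete and each nucleus holds one genome. A parallel Giemsa count would add little.

Work through each stack, counting every spot once. Begin with 100 schizonts per condition in each of three independent experiments, and compare the mutant distribution with the control, which should centre on roughly a dozen.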